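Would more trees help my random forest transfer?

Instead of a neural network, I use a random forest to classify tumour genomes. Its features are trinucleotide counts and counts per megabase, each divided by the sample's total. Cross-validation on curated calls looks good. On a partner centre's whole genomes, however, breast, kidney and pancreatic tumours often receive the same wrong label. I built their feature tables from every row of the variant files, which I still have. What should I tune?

Unrelated cancers landing on one label is the telling detail. It suggests a shared push, and using every row probably let in calls that failed quality checks. Because you divide by totals, one abundant false substitution shrinks all the other spectrum features, while its positions distort your megabase bins. Forests are vulnerable just as networks are, and extra trees would see the same distorted inputs.

Leave the forest alone and build three tables for the same tumours. The first uses every row, and the second uses only passing rows. For the third, find the class most enriched among failed rows relative to passing and training data of matching cancer types. Check whether it clusters in homopolymers, omit only its failed rows, and recompute both feature sets.

Score all three and take (third − first) / (second − first). That one omission can close about four-fifths of the gap, though support for the figure is limited. Try the runners-up too, then retest on untouched tumours against omitting as many failed rows from other classes. Deploy with passing rows only, since the targeted repair is partial.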